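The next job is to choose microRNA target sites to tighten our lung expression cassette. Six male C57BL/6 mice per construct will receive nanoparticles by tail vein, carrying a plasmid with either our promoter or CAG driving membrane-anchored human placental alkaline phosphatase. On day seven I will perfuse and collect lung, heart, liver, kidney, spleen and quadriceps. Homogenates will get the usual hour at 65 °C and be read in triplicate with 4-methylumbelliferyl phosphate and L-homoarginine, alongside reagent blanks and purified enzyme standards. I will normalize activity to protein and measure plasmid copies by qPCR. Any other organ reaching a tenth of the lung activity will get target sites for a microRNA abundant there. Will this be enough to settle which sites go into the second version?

My cutoff depends on measuring a tenth of whatever lung activity remains on day seven, when plasmid expression may be well past its peak. If lung holds 100 pg of reporter per milligram of protein, a guess that could be off tenfold, the cutoff is 10 pg per milligram, or half a picogram in a 50 µg well. That should be detectable in clean buffer, but tissue could contribute a comparable signal.

Kidney may start with tens of thousands of times that much phosphatase activity. Nearly all is the tissue-nonspecific enzyme, which dies within minutes at 65 °C and is inhibited by homoarginine, so its bulk doesn't worry me. However, even a trace of heat-resistant activity or tissue fluorescence could push an organ over the line, while pigment in spleen or liver could absorb enough light to hide a real leak. Reagent blanks and standards in buffer show neither effect, and every mouse in my design receives reporter.

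Uneven delivery is less troubling, because CAG and plasmid copies will help distinguish a quiet promoter from an organ the particles missed. Six mice should also separate 3% of lung from 30% despite twofold scatter, especially with each animal's own lung as its reference.

I will add three uninjected, matched males and process their six organs identically, then prepare the enzyme standards in those heated homogenates so that each organ has its own baseline and slope. The one-tenth rule can then choose the sites from corrected values. If a tenth of lung falls within an organ's background scatter, I will record that organ as unresolved.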